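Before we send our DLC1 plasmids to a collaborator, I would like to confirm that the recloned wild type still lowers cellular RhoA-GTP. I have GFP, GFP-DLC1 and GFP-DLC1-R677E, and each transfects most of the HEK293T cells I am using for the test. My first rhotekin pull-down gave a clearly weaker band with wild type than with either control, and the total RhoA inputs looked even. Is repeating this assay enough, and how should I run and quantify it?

Repeat the pull-down with fast, cold, identical handling of every sample, because GTP hydrolysis after lysis can weaken a band regardless of the construct.

Lysates can mislead when a GAP suppresses Rho locally without shifting the total, as DLC1 can at the basal membrane of primary endothelial cells. That situation calls for imaging the basal pool. You are using HEK293T cells, where DLC1 inhibition does register in pull-downs, so your usual assay answers the question.

1. Seed at matched density and transfect equal amounts of the three plasmids. Retain GFP alongside R677E, since the mutant can act as a dominant negative and exaggerate the difference.
2. Keep serum conditions and harvest time the same, and confirm comparable transfection.
3. Rinse on ice, lyse in cold magnesium-containing pull-down buffer with protease inhibitors, and clear briefly in a chilled centrifuge.
4. Equalize protein amounts and reserve an input aliquot from each lysate.
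5. Incubate with equal amounts of rhotekin beads at 4 °C for the supplier's recommended time, then wash and elute. Spare lysate loaded with GTPγS or GDP provides positive and negative checks on the beads.
6. Blot bound and input fractions for RhoA, avoiding saturated exposures. Probe inputs for GFP and a loading control too.
7. Divide background-subtracted bound RhoA by total RhoA, whose abundance can vary between constructs. Express each ratio relative to the GFP sample from that experiment.
8. Complete at least three independent transfections and plot every replicate, comparing constructs within each experiment.

If wild type consistently gives a lower ratio than both controls, with expression similar to the mutant's, report that it lowers RhoA-GTP in HEK293T cells through its GAP activity. You can then ship the plasmids.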